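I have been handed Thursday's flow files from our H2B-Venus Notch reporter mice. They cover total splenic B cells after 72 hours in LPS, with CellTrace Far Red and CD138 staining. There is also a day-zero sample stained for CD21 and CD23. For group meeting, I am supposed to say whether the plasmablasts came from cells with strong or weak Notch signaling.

Each Venus value reflects what the founder carried, what division diluted, and anything made or lost since. I therefore cannot equate dim with unsignaled. About half of marginal zone cells start dim despite high Hes1, and those seem more primed to differentiate, so I will inspect day zero first. Then I will bin one division peak by CD138, expecting the Venus-low fraction to rise. The evidence is only correlative, from one line. Before assigning histories, I will request Hes1 measurements and separate cultures of bright and dim founders.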